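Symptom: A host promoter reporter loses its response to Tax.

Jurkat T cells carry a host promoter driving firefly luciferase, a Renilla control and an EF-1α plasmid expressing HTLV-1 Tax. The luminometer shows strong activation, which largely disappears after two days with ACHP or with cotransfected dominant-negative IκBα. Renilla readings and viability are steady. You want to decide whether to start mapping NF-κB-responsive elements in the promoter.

Possible cause: The promoter may need NF-κB, or the wells may contain less Tax. In T cells, blocking NF-κB can shorten the life of Tax protein, even when its promoter is NF-κB-independent and its mRNA hardly changes. Renilla does not report this loss. Adding an NF-κB-defective mutant such as M22 will not settle the matter, because mutants share the bias of the drug and the repressor.

Remedy: Compare wells at equal Tax protein.

1. Quantify Tax in every condition by western blot within the linear range, using the cultures and harvest time used for luciferase. If Tax is unchanged, interpret the assay as usual.
2. Measure Tax mRNA in parallel. A larger drop in protein than in message suggests a post-transcriptional effect, and a cycloheximide chase can test stability.
3. If Tax has dropped, run a descending series of wild-type Tax plasmid without inhibition, keeping total DNA fixed. Plot reporter fold activation against measured Tax protein. The interpretation rests on this curve, so extend it down to the inhibited samples' Tax levels.
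4. Read off the expected activation for each inhibited sample and calculate the fraction retained as (observed fold change − 1)/(expected fold change − 1). Near one, Tax loss could suffice. Well below one, an additional NF-κB contribution is supported. If expected activation is near baseline, the test is uninformative. Do not just divide luminescence by band intensity, since the response may be nonlinear.
5. Run a short ACHP time course and look for nascent target RNA falling before Tax does.

Interim reporting: State that inhibition lowered activation through reduced signaling, reduced Tax protein, or both.

Limits: These controls are not a validated protocol. The evidence comes from a few cultured T-cell lines and other groups' results are mixed, so let step 1 show whether your cells are affected.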